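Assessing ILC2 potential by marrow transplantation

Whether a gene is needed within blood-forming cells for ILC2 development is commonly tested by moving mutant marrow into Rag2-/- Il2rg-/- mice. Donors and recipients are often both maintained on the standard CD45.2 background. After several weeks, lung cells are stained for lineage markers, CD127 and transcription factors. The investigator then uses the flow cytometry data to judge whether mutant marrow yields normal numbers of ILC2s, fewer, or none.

The customary analysis attributes every Lineage- CD127+ Gata3-high cell to the donor, which overlooks the small number that the host itself may retain. This matters little when reconstitution is strong, but it can turn "none" into "fewer." Agreement among replicates offers no protection, since background can be equally reproducible. Evidence for these cells is limited and varies between laboratories, so determine their level in your own colony and tissue.

Use a congenic allele or reporter to separate donor from host whenever possible. When they share a CD45 allele, rely on the absence of ST2 and CD25 from the residual cells. Define ILC2s as Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+, and validate the definition with two equally conditioned controls stained alongside. Untransplanted hosts should have essentially no such cells, whereas wild-type recipients should have many. Establish engraftment separately from B or T cells, then compare both counts and frequencies.

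Credit the mutant with ILC2 production when mature cells plainly exceed background. Gata3-high cells lacking the two markers leave the question open until labeling or genotyping establishes their origin.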